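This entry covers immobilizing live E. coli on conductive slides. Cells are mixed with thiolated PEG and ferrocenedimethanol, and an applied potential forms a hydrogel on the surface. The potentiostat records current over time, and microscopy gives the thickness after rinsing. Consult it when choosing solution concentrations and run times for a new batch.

1. Begin at 5 mM ferrocenedimethanol and +0.8 V. Cells probably consume oxidized mediator, so delivery must exceed that drain.
2. Include cells when testing any dilution, because even light suspensions gel poorly below about 2 mM.
3. Graph thickness against integrated current for each concentration over 10–120 s, since identical charges can produce very different gels.
4. Raise the concentration wherever the graph stays flat, because running longer there mostly adds charge.
5. Set thickness by duration last, once growth is reliable. Recheck after changing formulation, as the threshold may move.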